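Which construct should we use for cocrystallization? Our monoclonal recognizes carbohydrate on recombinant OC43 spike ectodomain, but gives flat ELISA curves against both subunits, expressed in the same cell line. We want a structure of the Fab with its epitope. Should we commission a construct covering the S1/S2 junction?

Screen the individual domains alongside the ectodomain before commissioning anything. Flat subunit curves don't establish a junction epitope: a domain can bind well when its parent doesn't, despite a shared expression host. How often is unknown.

If one binds, mutate all its N-glycosylation sites one by one, including those bearing complex glycans, and titrate. Carry mutations that weaken binding into the ectodomain, alone and combined. Crystallize that domain once the loss is reproduced there. Otherwise you risk solving a contact that is incidental on spike. If no domain binds, map on the trimer.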